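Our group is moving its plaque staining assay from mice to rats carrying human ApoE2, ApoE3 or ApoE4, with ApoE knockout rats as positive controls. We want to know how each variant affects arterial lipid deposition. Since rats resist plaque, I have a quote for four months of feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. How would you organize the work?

Hold that order. This Paigen recipe can kill an entire knockout group within two weeks, apparently through pulmonary edema, and ApoE2 rats can die about as quickly with fat emboli. Poor lipoprotein clearance is the likely reason. Wild-type, ApoE3 and ApoE4 rats can tolerate it for months, so their health offers no reassurance.

1. Ask whether chow answers your question. By six months of age, chow-fed knockouts have high cholesterol and mild root lesions, although the opened aorta may look clear.
2. If you need larger lesions, consider a 15% fat Paigen diet or a Western diet without cholate. Neither is guaranteed safe, and phasing it in may not prevent deaths.
3. Feed the candidate to a few knockouts and a few ApoE2 rats for a minimum of four weeks, leaving the others on chow.
4. Inspect breathing and activity at least twice a day from the outset, and euthanize any rat whose breathing is labored. Deaths are sudden, so weights and liver tests may miss the danger.
5. Assay lipids before feeding, near day five and every week. Stop the diet if a steep climb continues.
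6. Examine the lungs, right ventricle, aorta and kidneys of any casualty promptly. Use Oil Red O on frozen sections, since paraffin processing dissolves fat. Abandon any diet that causes edema or emboli.
7. Include chow groups of every genotype in the main experiment. Keep watching the animals, because a successful pilot does not exclude later deaths.
8. Cut ten sections through the aortic valve, about 180 µm apart. Calculate 100 × stained plaque area / root area and average within each rat. Compare fed knockouts with chow knockouts to confirm that the diet adds disease.

The mortality evidence is limited to male Sprague Dawley rats, and other labs' results are mixed. Fat is the suspected cause, but no safe level is known, so check each line and sex you will use.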